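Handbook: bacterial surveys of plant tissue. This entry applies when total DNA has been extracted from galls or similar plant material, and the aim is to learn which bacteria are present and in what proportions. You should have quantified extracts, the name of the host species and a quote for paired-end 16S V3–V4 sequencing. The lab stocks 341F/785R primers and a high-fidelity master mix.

1. Align the primers to both host organelles' small-subunit genes, because the stock pair yields mostly chloroplast reads.
2. End the reverse primer on a conserved bacterial base that differs in chloroplast. This hinders extension and can nearly eliminate chloroplast without blockers.
3. **Order a phosphorothioate bond between the last two bases, or use non-proofreading Taq.** Otherwise, expect proofreading to remove the mismatch and restore amplification. Do not rely on the one unexplained exception in grapevine galls.
4. Check database coverage with no mismatches in the last five bases, since Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes may be lost. Change approach if they matter or your host lacks the mismatch.
5. Pilot both primer pairs, because results vary between labs. Count chloroplast, mitochondrial and bacterial reads separately.
6. Only after confirming suppression, provisionally expect 30–90% bacterial reads from grapevine galls, with the rest mostly mitochondrial. Other tissue may yield less.
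7. To secure depth, calculate samples per run as usable pairs × lowest pilot bacterial fraction ÷ (target depth × pooling margin).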